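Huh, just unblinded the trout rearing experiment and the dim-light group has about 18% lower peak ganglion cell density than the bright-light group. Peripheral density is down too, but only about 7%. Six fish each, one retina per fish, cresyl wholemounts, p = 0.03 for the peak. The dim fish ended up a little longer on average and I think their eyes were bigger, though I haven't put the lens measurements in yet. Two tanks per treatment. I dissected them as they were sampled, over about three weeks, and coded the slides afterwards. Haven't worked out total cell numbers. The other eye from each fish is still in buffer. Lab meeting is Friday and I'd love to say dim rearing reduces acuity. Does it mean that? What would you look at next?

Not yet. My best bet is that bigger eyes explain at least part of it, because density falls as a fish's retina expands. Anatomical acuity scales with focal length times the square root of peak density, so your 18% drop costs only about 9%, and a lens 10% wider would cancel it.

Enter the lens measurements first and calculate cycles per degree for each fish, taking focal length as about 2.55 times lens radius. Then estimate total cells from retinal area and your counts. Similar totals over a larger area suggest stretching, while lower totals at matched eye size suggest fewer cells. The steeper drop at the peak hints at a local effect, but peaks are noisy, so compare the mean of each retina's densest few sites. If it persists, check that those sites are as well stained as the periphery in both groups, since leftover vitreous can leave cells too faint to count.

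Plot everything by tank and sampling date too. Coding afterwards won't remove differences in age, fixation or shrinkage, and with only two tanks per treatment, a p value that treats fish as independent probably overstates the evidence.

Keep the other eyes cold, with azide if they're fixed, and section some to compare cone spacing and layer thickness. Showing that the fish actually see worse would take a behavioural test, such as an optomotor threshold.

On Friday, I'd say, "Peak density was 18% lower in dim-reared fish, and we're testing whether eye growth explains it."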